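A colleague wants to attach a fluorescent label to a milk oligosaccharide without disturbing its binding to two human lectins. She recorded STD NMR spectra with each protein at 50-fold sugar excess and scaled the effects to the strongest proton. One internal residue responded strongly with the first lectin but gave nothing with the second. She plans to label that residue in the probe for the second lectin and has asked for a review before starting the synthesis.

Hold the synthesis until you have overlaid each lectin's unfiltered off-resonance spectrum on the free sugar's, recorded under identical conditions. Exchange between free and bound states can broaden a contact residue until its STD disappears, even at this excess, so the label could land in the binding site. If that residue broadens severely and selectively with protein, mark it as probably involved and withdraw that lectin's percentages. Read the broadened protons and those with clear STD together as the likely epitope. Choose labeling sites among residues that stay sharp and lack STD.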